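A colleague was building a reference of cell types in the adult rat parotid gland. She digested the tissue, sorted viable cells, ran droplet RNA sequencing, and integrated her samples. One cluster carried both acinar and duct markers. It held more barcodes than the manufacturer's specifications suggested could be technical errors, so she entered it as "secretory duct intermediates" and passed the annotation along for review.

The label is premature, because the cluster could consist of doublets. The manufacturer's figure describes separate cells landing together by chance. Acinar cells are joined to the first duct cells, and such junctions can survive digestion and sorting. Estimated doublet rates in epithelia can reach roughly 30%.

She should recluster each sample separately and score cell cycle, keeping proliferating clusters. Next, she should average normalized expression within the acinar cluster and within the duct cluster, then average the two profiles. Does this synthetic doublet correlate with her cluster's mean at 0.99 or above, and better than either parent alone?

Three further checks complete the case. The cluster should exceed both parents in UMI and gene counts, lack markers of its own, and collect DoubletFinder calls at a 20% expected rate, with pN = 0.25 and pK chosen by sweep.

If all four hold, she should remove it and report putative doublets. These cutoffs are working choices. Ordinary counts or distinctive markers justify keeping it, but her proposed name needs staining that shows both programs inside individual cells.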